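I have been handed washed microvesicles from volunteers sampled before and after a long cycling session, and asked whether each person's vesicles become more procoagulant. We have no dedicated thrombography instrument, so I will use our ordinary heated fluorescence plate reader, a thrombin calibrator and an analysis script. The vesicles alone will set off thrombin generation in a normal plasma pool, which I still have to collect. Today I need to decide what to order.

My resting samples will be weak, and on any reader the pool's tissue factor pathway inhibitor will damp them. Even without corn trypsin inhibitor or added phospholipid, I expect unfinished, erratic baseline curves, which would spoil every paired difference. So I need blocking antibodies against that inhibitor. I will give the plasma 15 minutes with them at 37°C, trying 100 µg/mL first. I also need citrate tubes selected for low contact activation, so the treated pool stays quiet by itself. I will proceed once blanks stay flat for 90 minutes and resting curves finish.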